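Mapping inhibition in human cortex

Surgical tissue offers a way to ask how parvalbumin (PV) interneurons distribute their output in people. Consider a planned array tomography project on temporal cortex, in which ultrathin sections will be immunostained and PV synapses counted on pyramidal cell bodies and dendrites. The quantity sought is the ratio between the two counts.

In mouse barrel cortex arrays, making gephyrin compulsory lowers this ratio, because up to a third of somatic PV synapses go uncounted, versus about a tenth of dendritic ones. Whether human tissue behaves similarly is unsettled. Start by accepting PV terminals with GAD, VGAT and synapsin spanning at least two serial sections and GABA-A receptor α1 abutting on one. Then, blind to both postsynaptic stains, sample some 100 PV/VGAT contacts per compartment and determine how many lack each. Publish those local miss rates with the ratio, and keep gephyrin as an annotation.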